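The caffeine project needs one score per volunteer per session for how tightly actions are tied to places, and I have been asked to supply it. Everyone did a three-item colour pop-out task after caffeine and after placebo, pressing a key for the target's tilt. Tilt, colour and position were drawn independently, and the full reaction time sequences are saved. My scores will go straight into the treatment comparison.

A score based on adjacent trials could suggest perfect binding while older responses transfer elsewhere. Such transfer is only tentatively supported, so I need my own estimates. I will regress reaction time on eight lags of response, position, response-by-position and colour matches, separating immediate from older benefits at changed positions.

Next I will total past response matches (+0.5) and mismatches (−0.5) with fitted geometric forgetting, comparing three spatial weightings by AIC: equal everywhere, same position only, and exp(−distance/σ). Fitted σ becomes my score only if the graded version wins and reproduces the lag profile. Otherwise, I will report immediate and older transfer separately.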